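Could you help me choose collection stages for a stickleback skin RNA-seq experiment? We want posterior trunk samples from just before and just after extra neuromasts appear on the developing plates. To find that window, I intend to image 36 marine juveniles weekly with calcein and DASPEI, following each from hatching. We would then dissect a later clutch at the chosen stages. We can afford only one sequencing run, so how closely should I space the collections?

Your spacing depends on the pilot dating neuromast appearance correctly. Repeated DASPEI exposure may leave neuromasts unlabelled, which would shift the apparent onset later. Your "before" tissue could then already contain the new organs. I would proceed as follows.

1. Assign eight fish to individual housing and plate tracking. Calcein can be given weekly, so use that alone, at 0.2% for 10 minutes with two washes.
2. Spread the other 28 over seven sampling dates, guided by the tracked fish. Give each calcein, wait one or two days, and stain for 15 minutes in 0.025% DASPEI. Rinse, image and remove it from the pilot.
3. Score plates and off-midline neuromasts in your target segments. Rank fish by plate count, because body size at plate onset varies.
4. Choose plate counts on either side of the transition, and stage the sequencing clutch with calcein.

The concern rests on an unquantified observation, and results elsewhere are mixed. If you prefer your original pilot, first verify that restained fish match once-stained siblings of the same stage over its whole duration.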